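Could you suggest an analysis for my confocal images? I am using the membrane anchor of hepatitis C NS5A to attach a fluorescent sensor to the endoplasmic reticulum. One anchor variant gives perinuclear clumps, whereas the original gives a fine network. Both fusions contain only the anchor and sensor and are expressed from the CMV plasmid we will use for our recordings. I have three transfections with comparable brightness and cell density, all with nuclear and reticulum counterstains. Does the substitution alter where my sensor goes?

Your constructs contain no viral polymerase, so replication cannot differ between them. Equally impaired control mutants become necessary when a mutant replicon copies itself poorly, since that alone can change staining. Your question concerns the plasmid product itself, so compare the two fusions directly. Pick positive cells randomly, measure reticulum overlap and the signal's distance from the nuclear outline, and compare per-cell summaries across transfections. A reproducible difference answers your question. Reports on NS5A localization differ between expression systems, so check again if you ever change vectors.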